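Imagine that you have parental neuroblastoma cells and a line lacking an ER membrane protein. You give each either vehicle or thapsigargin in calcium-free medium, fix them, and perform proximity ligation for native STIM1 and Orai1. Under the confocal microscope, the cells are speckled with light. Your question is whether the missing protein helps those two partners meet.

Each speck is DNA amplified where two antibody probes lay close together. Emptying the stores crowds the partners into junctions, and specks may multiply or simply grow. An unchanged tally can therefore hide increased association. Laboratories see different patterns, and the explanation is untested, so test your parental cells first. At one fixed threshold, measure number, integrated intensity and mean area, which is positive area divided by number. Pick whichever most reliably distinguishes thapsigargin from vehicle across repeats. Make that choice before you look at the knockout.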